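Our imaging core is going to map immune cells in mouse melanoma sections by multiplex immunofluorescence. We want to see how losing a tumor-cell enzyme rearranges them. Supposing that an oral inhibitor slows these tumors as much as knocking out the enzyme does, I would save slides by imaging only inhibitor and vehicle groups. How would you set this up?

Include the knockout, since similar growth can hide opposite immune effects. In Lewis lung tumors, acriflavine slows growth like Ago2 deletion, yet lowers the infiltration that deletion raises and, unlike deletion, needs no adaptive immunity. Results vary among labs, so begin by checking your melanoma. Count CD45+ cells per milligram in all three groups on matching days, around treatment day five and day 17 after implantation. Test both growth effects in normal and Rag2-deficient mice. If infiltration direction and immune dependence both agree, image the inhibitor tumors. Otherwise, map the knockouts.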